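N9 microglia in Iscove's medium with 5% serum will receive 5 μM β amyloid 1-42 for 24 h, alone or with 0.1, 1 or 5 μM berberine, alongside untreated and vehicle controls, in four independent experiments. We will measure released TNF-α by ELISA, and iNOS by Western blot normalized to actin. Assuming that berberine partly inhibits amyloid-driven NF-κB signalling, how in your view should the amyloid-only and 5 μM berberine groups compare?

Amyloid 1-42 activates NF-κB in microglia, and NF-κB drives transcription of both TNF-α and iNOS. Twenty-four hours is enough for the cytokine to accumulate in the medium and for iNOS protein to build up, so amyloid alone should raise both above the untreated and vehicle controls. Partial inhibition of the pathway should blunt both responses.

One could ask whether berberine might lower these markers simply by harming the cells, since fewer cells would release less TNF-α. That would require substantial cell loss or damage at 5 μM within a day. Berberine's toxicity in such cell lines generally becomes appreciable at tens of micromolar or with longer exposure, and these cultures are supported by serum. In addition, iNOS is normalized to actin, so a modest difference in cell number would not lower that readout. Toxicity is therefore unlikely to account for the difference or alter the prediction.

The 5 μM berberine group should show less released TNF-α and a lower iNOS-to-actin ratio than the amyloid-only group. The 1 μM dose will probably have a smaller effect, and 0.1 μM may have little or none. The exact reduction depends on how strongly NF-κB is inhibited, but because inhibition is partial, both markers at 5 μM should fall between the control and amyloid-only levels.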